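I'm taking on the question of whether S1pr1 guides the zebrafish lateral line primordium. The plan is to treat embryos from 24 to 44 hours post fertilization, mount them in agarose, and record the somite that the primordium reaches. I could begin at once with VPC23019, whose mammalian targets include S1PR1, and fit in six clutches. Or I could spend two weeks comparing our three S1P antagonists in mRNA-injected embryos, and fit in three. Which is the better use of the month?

The quicker route takes a specificity measured in mammals and trusts it in a fish. Telling related receptors apart depends on small molecular differences, which needn't be conserved, and soaking a whole animal adds uncertainty about delivery. Either could explain why labels sometimes travel badly.

If my primordium stalled, I'd name S1pr1 as the cause. But at 50 µM in zebrafish, VPC23019 seems to inhibit S1pr2, S1pr3a and S1pr5a as well. Six clutches would leave me with four suspects, and I can't assume that diluting the drug would narrow them down.

The other two bottles are no truer to their descriptions. JTE013 at 50 µM doesn't rescue excess S1pr2, and TY52156, which I'd have passed over as an S1PR3 drug, is the one that singles out S1pr1 at 100 µM. I couldn't have reasoned my way to that, and the evidence is slim enough to want checking.

So I'll take the two weeks. Separate groups of one-cell embryos will get 20 pg of s1pr2 mRNA, or 300 pg of s1pr1, s1pr3a or s1pr5a, adjusted until the defects are consistent. Each group will be divided among the antagonists and vehicle from 5.5 to 24 hours. Whichever treatment reduces only the s1pr1 defects, most likely TY52156, goes on to my three clutches.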